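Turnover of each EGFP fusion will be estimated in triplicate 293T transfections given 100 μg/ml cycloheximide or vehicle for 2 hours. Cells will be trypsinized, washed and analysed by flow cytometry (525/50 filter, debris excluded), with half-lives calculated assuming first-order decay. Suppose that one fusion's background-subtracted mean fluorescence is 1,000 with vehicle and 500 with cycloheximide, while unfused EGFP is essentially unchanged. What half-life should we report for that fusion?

We will report a half-life of about 2 hours, since t½ = 2 h × ln 2 / ln(1,000/500), with the spread across triplicates. Fluorescence could mislead if it fell without protein being lost, but stable unfused EGFP argues against general quenching, leakage or a handling artefact. The proteasome normally degrades such fusions processively, destroying the fluorophore along with its partner, so the signal is a reasonable measure of what remains. Some EGFP will finish maturing after translation stops, which would lengthen the estimate modestly. One interval cannot test first-order decay, but a 50% drop means the half-life falls at the time actually sampled, so no extrapolation is needed.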